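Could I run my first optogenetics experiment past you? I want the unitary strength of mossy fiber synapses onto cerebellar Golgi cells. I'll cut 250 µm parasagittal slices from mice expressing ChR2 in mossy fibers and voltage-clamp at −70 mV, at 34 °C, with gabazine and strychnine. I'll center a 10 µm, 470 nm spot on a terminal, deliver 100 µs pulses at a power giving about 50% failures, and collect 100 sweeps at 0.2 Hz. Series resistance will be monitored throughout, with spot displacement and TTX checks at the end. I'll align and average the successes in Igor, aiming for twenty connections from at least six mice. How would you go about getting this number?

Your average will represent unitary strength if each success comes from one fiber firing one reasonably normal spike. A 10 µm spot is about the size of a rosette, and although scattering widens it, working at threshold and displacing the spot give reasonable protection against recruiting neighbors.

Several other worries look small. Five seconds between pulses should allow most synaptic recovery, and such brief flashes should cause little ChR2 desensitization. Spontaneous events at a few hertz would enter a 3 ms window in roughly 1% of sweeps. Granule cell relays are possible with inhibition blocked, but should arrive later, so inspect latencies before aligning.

That leaves the assumption of a reasonably normal spike. Would your successes be the same size with a little more light? If release is all-or-none they should be, but you are depolarizing the release site directly, and one power setting cannot test that. Abolition by TTX shows only that sodium channels are needed.

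Principles alone do not say which way any error would go. What limited experimental evidence suggests is that threshold flashes on these terminals can evoke late, scattered currents about the size of miniatures, a half to a third of the full unitary response. Slow depolarization may reduce calcium entry, though that is unproven. Your average could therefore be far too small, and growth just above threshold need not mean a second fiber, nor a long latency a relay. Labs differ on this, so verify it on your rig.

Step up the pulse energy at every terminal, looking at least 10 ms after each flash, until success amplitude and failure rate level off and jitter falls to about 0.2 ms. Take your number from the lowest energy on that plateau. Confirm isolation there by checking that the response vanishes within about one spot diameter of displacement.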